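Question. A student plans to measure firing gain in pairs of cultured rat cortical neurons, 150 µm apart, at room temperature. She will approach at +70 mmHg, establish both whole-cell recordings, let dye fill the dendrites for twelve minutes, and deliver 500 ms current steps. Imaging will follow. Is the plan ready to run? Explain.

Model answer. Living cells experience force before their normal behaviour is assessed, so their reaction could be mistaken for their resting state. Tissue dissociated for sequencing, for example, switches on stress genes even on ice.

Here, approach and sealing set off a calcium wave that can raise a responding neighbour's evoked firing by about a quarter without changing its input resistance. To inflate gain, however, that response must still be present during the steps, and in such cultures it is undetectable by 5–10 minutes. Dye filling puts twelve minutes between the last seal and the first measurement, exceeding the preferred ten. She should run the plan as written.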